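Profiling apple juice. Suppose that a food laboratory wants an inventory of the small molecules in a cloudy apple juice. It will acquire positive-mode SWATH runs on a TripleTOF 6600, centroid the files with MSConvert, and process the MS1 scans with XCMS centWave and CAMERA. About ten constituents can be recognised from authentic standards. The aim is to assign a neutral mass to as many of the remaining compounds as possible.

A neutral mass is inferred from related ions. CAMERA must find the protonated molecule in the same group as a companion, such as a sodium adduct or a fragment.

By default, centWave's prefilter rejects any mass trace lacking three scans above an intensity of 100. In centroided TripleTOF data from standard mixtures and urine, most [M+H]+ ions survive while most companions disappear. The peak list looks healthy, yet half or more of the detected compounds get no neutral mass. Adjusting peak width or m/z tolerance does not repair this. The effect is unproven in juice, so the procedure below is a starting point that includes a check.

1. Turn the prefilter off, which matters most. Use `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01)`. In standard mixtures, this lifts the share of compounds with a companion from about half to about nine in ten. Allow for roughly 2.5 times as many features. A lower `snthresh` recovers further companions.

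2. Reduce the correlation cutoff in CAMERA's `groupCorr`. Peak-shape grouping can separate a companion from its protonated ion, and a lower cutoff gets more compounds annotated. The best value and the cost in wrongly merged compounds remain open.

3. Retain solitary ions as tentative [M+H]+ candidates, since CAMERA still misses or misassigns about a fifth of standards. Applying findMAIN or mzAdan to groups formed by retention time alone recovers more compounds, with more candidates to verify.

4. Reprocess one juice file with the default prefilter. For about ten known constituents, including weak and early-eluting ones, note the co-eluting companions in the raw spectra. Count how many each peak list retains and how many neutral masses come out right.

Restore the default only if it preserves both counts. Otherwise, build the inventory with the prefilter off.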